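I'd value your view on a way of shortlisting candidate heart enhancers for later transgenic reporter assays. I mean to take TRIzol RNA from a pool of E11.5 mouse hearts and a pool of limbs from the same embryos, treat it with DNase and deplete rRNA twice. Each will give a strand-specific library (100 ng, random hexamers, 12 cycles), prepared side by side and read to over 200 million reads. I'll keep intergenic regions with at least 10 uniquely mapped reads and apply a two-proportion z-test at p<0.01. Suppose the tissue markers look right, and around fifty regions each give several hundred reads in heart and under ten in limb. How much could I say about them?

With one library per tissue, I'd first ask whether noise could do this. Counting error on 300 reads is roughly 6%, and your gaps are about thirtyfold or more. Libraries made side by side from 100 ng with 12 cycles might differ by twofold or so at a locus, and sequence biases are shared. The z-test ignores biological variation, which matters for borderline hits, but these are far from borderline, and pooling averages over embryos.

You can confidently say these fifty regions are transcribed much more strongly in heart than limb at E11.5. That makes them a sound candidate shortlist, and the reporter assays will tell you which are enhancers.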